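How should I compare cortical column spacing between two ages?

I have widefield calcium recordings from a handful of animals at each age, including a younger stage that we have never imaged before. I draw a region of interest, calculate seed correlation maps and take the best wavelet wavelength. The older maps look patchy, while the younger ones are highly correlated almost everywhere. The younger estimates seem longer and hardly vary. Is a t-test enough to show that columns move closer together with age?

That test could be significant even if the younger maps contain no columns. Wavelet fitting always picks a wavelength, and on a nearly flat map the edge of your region of interest (ROI) can pull it toward long values. Similar ROIs then give very repeatable answers.

First replace everything inside each animal's ROI with a constant and run exactly the same fit. If you subtract the mean, use a smooth, nonperiodic decay with matched noise instead. Within each age, test real against null values, paired by animal, and report both with a confidence interval for the difference. Evidence on the size of this artifact is limited, so calculate the null with your own pipeline.

Also look for a dip and rebound in correlation against distance, using only broad filtering. Put the younger ROIs on clearly modular older maps to see whether their spacing survives.

Compare spacing between ages only if both show repeating patches and differ from their nulls. Otherwise, say that spacing could not be established in the failing group, although modules might still lie beneath the widespread activity.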